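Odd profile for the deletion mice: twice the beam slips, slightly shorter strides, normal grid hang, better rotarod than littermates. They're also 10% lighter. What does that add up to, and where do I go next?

My best bet is a mild balance or foot placement deficit, with body size muddying the other tests. Lighter mice often stay on the rotarod longer and hang more easily, and smaller mice take shorter steps. The beam slips are the finding that size doesn't readily explain.

Start with the data you have. Plot rotarod latency against weight within each genotype and sex, then include weight as a covariate. Correct stride for body length and walking speed, and multiply hang time by weight.

Even marked weakness is still possible, since mice can last on a grid by keeping still, hooking their hind paws and wrapping their tails. Film how they hold on. If the mutants hang differently or most animals reach the cutoff, try a 3 mm rod, where they must lift their hindquarters and travel. That also takes coordination, so add grip strength.

Next, repeat the beam at 12 and 6 mm after two training days, filming from behind and scoring hindlimb slips per step and crossing time. Add a ladder with irregular rungs. More errors on both, at similar speeds, would make the deficit convincing. If the mutants simply rush, check for hyperactivity in an open field.

If it holds up, a wide stance, variable steps or tremor would send me to the cerebellum, while slow adhesive detection or marked worsening in dim light would favor sensory pathways. Should the rotarod advantage survive weight correction, compare first trials with learning curves, since some striatal changes enhance rotarod learning. Keep this cohort and retest in two to three months for progression.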